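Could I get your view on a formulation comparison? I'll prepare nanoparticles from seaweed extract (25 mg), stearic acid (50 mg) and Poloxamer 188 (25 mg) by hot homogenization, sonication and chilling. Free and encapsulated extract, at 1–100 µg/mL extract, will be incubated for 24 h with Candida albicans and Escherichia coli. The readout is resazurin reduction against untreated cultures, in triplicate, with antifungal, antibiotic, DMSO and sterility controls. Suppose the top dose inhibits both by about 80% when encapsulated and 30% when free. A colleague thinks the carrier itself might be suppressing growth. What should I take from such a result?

Let's put ourselves in the top-dose well. Alongside 100 µg/mL extract, a cell meets about 200 µg/mL stearic acid and 100 µg/mL Poloxamer 188. For the carrier to explain the result independently, it would have to take the remaining signal from 70% to 20%, which means roughly 70% inhibition on its own in both organisms.

What does the cell actually encounter? The heating and sonication are over before it arrives. Stearic acid melts near 69 °C and is barely soluble, so throughout incubation it is mostly solid wax bumping against the cell surface. E. coli has an outer membrane that protects it well against long-chain fatty acids, and both organisms can metabolise the trickle that dissolves. The strongly antimicrobial fatty acids tend to be shorter or unsaturated. Poloxamer 188 at 0.01% is very mild, and is used at higher concentrations to protect cultured cells. We have little reason to expect either ingredient to stop these organisms.

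Now let's follow an extract molecule. If it is lipophilic and added free, it may precipitate or stick to plastic as the DMSO is diluted. In a particle, it stays dispersed and can be supplied near the cells over hours. That is a plausible route to greater activity.

Finally, the cells meet resazurin. Particles could scatter light or take up some dye, but at 0.02% lipid they are unlikely to remove most of a fluorescence signal. If we read absorbance, we should subtract cell-free wells containing the formulation.

We can take the result as good evidence that formulation improves the extract's activity, with carrier toxicity an unlikely explanation. Matched empty particles would document that cheaply, and I would expect them to do little. The claim is about 80% versus 30% lower metabolic activity at 24 h, which does not by itself show killing or a particular gain in potency.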